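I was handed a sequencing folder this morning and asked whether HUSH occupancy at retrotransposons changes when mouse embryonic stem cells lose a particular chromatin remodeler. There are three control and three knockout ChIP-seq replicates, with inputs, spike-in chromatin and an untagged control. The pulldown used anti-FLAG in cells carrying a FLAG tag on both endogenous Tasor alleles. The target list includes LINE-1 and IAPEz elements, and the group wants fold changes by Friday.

My first question is whether the protein pulled down can stand for the complex. That becomes doubtful when HUSH is followed through MPP8, which also binds chromatin independently, particularly at LTR elements occupied by TRIM28. At IAPEz, MPP8 can go up while HUSH goes down, and the two pools cannot be separated without profiling the defining subunit.

Here the tag is on TASOR, which is that subunit, and it was measured in both genotypes. Any extra MPP8 arriving with TRIM28 contributes nothing to a TASOR pulldown. I can read these data directly and have no reason to request another ChIP.

I will call peaks against input, discard those also seen in untagged cells, and count reads over one common set of regions. After scaling by the spike-in, I will calculate log2(knockout/control) and test the differences across replicates. LINE-1 and IAPEz get their own summaries, as in any repeat analysis. Wherever TASOR reproducibly falls, I will report reduced HUSH occupancy, and wherever it rises, I will report a gain.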